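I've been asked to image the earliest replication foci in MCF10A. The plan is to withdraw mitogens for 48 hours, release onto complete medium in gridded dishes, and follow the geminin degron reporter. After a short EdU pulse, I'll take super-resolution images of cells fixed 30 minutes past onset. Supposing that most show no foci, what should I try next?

Before changing the staining, I should ask where that selection window came from. It suits cycling cells, and a number inherited from one setting brings that setting's assumptions along. Vector doses meant for broad gene delivery similarly mislead people who want only a few brain lesions in newborn mice: even a seemingly low dose produces dozens.

My window assumes that synthesis starts with the reporter's rise. After starvation, MCF10A cells take about another hour to show EdU, so I'd be picking cells too early and blaming good reagents.

That hour is thinly supported, so I'll measure the offset. I'll pulse filmed, released cells for 10–15 minutes, fix immediately, and plot median EdU in 20-minute bins since onset, with over 50 cells each. Cycling wells should show almost no lag. Then I'll move my window to where the released median first stays above G1 background.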